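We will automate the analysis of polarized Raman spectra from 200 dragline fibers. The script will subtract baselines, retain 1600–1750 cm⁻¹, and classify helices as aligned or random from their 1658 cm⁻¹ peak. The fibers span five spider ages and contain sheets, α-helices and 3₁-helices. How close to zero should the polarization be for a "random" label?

Review: Your threshold would act on a signal with two sources. Where sources oppose each other, a small net value can conceal two large ones. Immunologists meet this in inflamed lungs, where gains in one dendritic cell subset hide the depletion of others.

Aligned α- and 3₁-helices have opposite amide I polarizations, and probably cancel in at least one silk. Even a strict cutoff could therefore mislabel ordered fibers.

Have the script retain 1150–1750 cm⁻¹ and also fit 1266, 1241 and 1416 cm⁻¹. Flat amide I with clear polarization at 1266 and 1416 should return "oriented". Polarization at 1241 alone, which includes sheets, should return "inconclusive". Reserve "consistent with random" for fibers whose helical bands all lie near zero with small uncertainties.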